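# Testing amiloride's effects on ASIC3 across voltage

When mapping amiloride's actions on ASIC3 by patch clamp, people usually assign block to the pore and gating effects to an extracellular site, so they expect gating effects to survive depolarization. However, the acidic shift in steady-state desensitization (SSD) nearly vanishes at positive voltage. With 1 mM amiloride, expect roughly 0.4–0.7 pH units at −70 mV and 0.1 at +50 mV.

The shift probably depends on the pore. Positive voltage and the pore mutation G445C each weaken block and nearly remove the shift. Whether amiloride produces the shift by binding there, or at a coupled site, isn't established.

The usual expectation still holds for slowing of open-state desensitization and for potentiation at pH 7 relative to pH 6. Neither changes with voltage.

This pattern holds for rat ASIC3 in CHO-K1 cells at room temperature in 2 mM calcium. It isn't established for neurons, human ASIC3, other subunits or other drugs, so check those directly.

1. Measure each effect's voltage dependence separately, which is useful wherever amiloride binds. Include recovery and SSD onset if you rely on them, because their voltage dependence isn't established. For SSD, condition for 20 seconds near pH 6.9 with and without 1 mM amiloride at both −70 and +50 mV. Test at pH 6 without drug, normalizing to steps from pH 8. The comparison is working if drug-free desensitization is similar at both voltages and amiloride protects against it at −70 mV.

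2. Use the same pipette solution at both voltages. The loss at +50 mV is known with sodium replacing internal potassium, and whether that swap contributes isn't established. Keep calcium constant, since raising it shrinks the shift. Also check longer conditioning, since amiloride slows SSD onset.

3. To probe location, compare pore and extracellular mutants, examining their drug-free gating first. The extracellular mutations E79A and E423A abolish the shift, but also make the baseline midpoint about half to one pH unit more alkaline. Losing the shift therefore cannot distinguish lost binding from altered gating. The cross-check is informative when a mutant loses the shift, keeps its baseline midpoint and agrees with the voltage test. G445C coexpressed 10:1 with wild type does this for SSD. Even so, it may also disrupt gating, because it barely functions alone and the coexpressed channels lose the voltage-independent slowing too.

If protection from desensitization persists at +50 mV, compare internal sodium with potassium before invoking the pore. If it fades, measure SSD at your working voltage, and do not assign the shift to an extracellular binding site on mutation evidence alone.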